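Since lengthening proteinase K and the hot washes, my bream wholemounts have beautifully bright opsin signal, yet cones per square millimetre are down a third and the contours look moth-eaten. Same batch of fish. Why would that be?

You are most likely digesting cones off the retina. Longer proteinase K improves probe access but weakens the exposed photoreceptor layer, and the hot washes then strip it in patches. The survivors stain beautifully while the gaps drag down your densities.

To confirm it, compare a few troughs with an older mount under DIC, focusing through the full depth. There are three possibilities, in order of likelihood:

1. Holes or stumps in the mosaic mean cones have detached, and fragments in the spent washes would support that. Return to your original digestion and wash times, stop digestion promptly with 2 mg/ml glycine, and postfix for 20 minutes in 4% paraformaldehyde. Keep agitation gentle and pipette away from the tissue.
2. Cones lying flat or outside the focal plane mean the softened retina has buckled or been squashed. Remount with spacers and extra relaxing cuts, then count through a stack.
3. An intact mosaic with merging signal means you are scoring neighbours, especially double cone partners, as one. Shorten colour development or lower the exposure.

Compare mount areas as well, although stretching alone would need a 50% increase to explain your drop and shouldn't leave holes.

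For the next run, cut a couple of retinas into sectors and compare the old protocol, longer digestion only, longer washes only, and both. Count the same fields before and after, since density varies naturally between sectors. Around 10 µg/ml proteinase K for 10 to 20 minutes at room temperature is a reasonable reference, though your old conditions are the best guide. Choose the mildest treatment that makes cells countable, and recover any brightness you need through longer hybridization or development. If you can't get both signal and intact tissue, try HCR, which runs at 37°C with little or no digestion.

I wouldn't use the affected mounts for absolute densities or peak positions, or apply a blanket correction, because the loss is uneven and may affect some cone types more than others. Even your old protocol may lose some cones, so keep one eye per fish fixed and unhybridized. If intact labelled patches across the retina show that an opsin fills a recognizable cone type, count that type by shape in the unhybridized eye. Otherwise, map the label in several fish and treat its densities as probable underestimates.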